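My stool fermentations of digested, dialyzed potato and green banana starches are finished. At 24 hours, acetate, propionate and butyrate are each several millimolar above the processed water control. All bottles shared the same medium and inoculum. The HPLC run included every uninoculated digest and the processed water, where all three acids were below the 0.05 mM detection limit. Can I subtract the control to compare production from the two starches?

Yes, you can. That calculation misleads when acids remain in a digest after dialysis and give its cultures a head start. You assayed the actual digests, and anything below 0.05 mM is negligible beside differences of several millimolar. With medium and inoculum shared, your bottles began at effectively equal concentrations.

For each acid, subtract the control's mean at 24 hours from each starch's mean, and compare the differences with their replicate uncertainty. Report them as net production above the control, and mention the digest assay in your methods.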